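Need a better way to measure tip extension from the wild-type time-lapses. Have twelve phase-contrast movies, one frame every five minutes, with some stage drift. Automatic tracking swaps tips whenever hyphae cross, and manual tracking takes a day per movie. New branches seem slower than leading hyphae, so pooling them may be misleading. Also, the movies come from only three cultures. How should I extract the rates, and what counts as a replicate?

Use kymographs from drift-corrected movies, and treat each culture as a replicate, so n = 3.

1. Register each movie in Fiji with StackReg (translation), checking that fixed debris stays still.
2. Choose about ten leading hyphae and ten branches per movie by a fixed rule, skipping tips that leave focus.
3. Trace each hypha on the last frame with a segmented line, 3 to 5 pixels wide, and run Multi Kymograph. The fixed path prevents swaps at crossings.
4. Convert the tip edge's slope to µm/h, using at least six frames.
5. Analyse branches separately, by length or time since emergence, since they often accelerate.
6. Average within movies, then cultures, and plot the three means over the individual tips. Compare branches with leaders within each culture.

Check a few rates against your manual tracks first.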